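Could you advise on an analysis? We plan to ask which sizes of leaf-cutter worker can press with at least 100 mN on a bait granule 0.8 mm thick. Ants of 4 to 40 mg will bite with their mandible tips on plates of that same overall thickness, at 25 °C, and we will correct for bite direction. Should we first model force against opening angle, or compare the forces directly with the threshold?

Compare different sizes on one fixture, and each works at a different point in its range. Adjusting them all with one assumed curve would pass that curve's faults into your result, much as assuming separate generations in a continuous culture can inflate a fitted mutation rate. With leaf-cutters, the best angle probably narrows as workers get larger, so a common correction can tilt peak-force scaling the wrong way.

Your ants may well have that shift, but you aren't asking about their peaks. The plates match the granule, so each ant opens just as it would on the bait, and any disadvantage at that angle belongs in the answer. Compare the forces directly with 100 mN.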